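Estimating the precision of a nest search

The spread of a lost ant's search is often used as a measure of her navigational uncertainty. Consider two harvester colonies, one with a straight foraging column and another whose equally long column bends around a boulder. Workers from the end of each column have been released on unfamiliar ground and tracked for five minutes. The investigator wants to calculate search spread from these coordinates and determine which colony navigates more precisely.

Most people would begin by treating everything after the first sharp turn as search. That is reasonable for the straight column. Ants from the bent column, however, may be turning onto their next route leg, which can happen without trail odour or known landmarks. Including that leg shifts the search centre and can inflate the spread.

Establish the starting point first. Break tracks at turns exceeding 60° that persist for at least 20 cm, and take each segment's heading from its own origin. For each successive segment, calculate Rayleigh's Z = nr², where n is the number of ants and r their mean resultant length. If headings cluster, compare their mean's 95% confidence interval with the bearings of both legs, the bend, the nest and the release point. Agreement with the next leg supports retracing, even when ants turn just 40–80% of the way to the bend.

Then calculate spread as the root-mean-square distance from each ant's search centre, using only positions after headings scatter. Leg switching is documented in just one species, so verify it in the colony at hand.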